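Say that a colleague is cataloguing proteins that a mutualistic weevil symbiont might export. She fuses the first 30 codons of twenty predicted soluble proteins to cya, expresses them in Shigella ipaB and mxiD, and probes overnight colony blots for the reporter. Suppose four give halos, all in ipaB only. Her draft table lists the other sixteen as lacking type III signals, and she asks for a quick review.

Retest the sixteen in liquid culture, in both strains, before listing them as negative. Colony blots can miss real secretion, as they often do with amino-terminal fusions of chlamydial inclusion membrane proteins. Whether soluble symbiont proteins are missed in the same way is unknown, but sixteen entries rest on a missing halo, which is reason enough to check.

She should split exponential cultures into cells and medium, concentrate the medium 25-fold relative to the cells, and immunoblot both for Cya. Each construct also needs reprobing to confirm that cAMP receptor protein remains with the cells and that the ipaB strain exports IpaD. Failed expression, a failed control or release from mxiD calls for a repeat.

She can then read each band in proportion to the amount of fusion produced. A clear share in the medium of ipaB alone counts, while a faint trace of a very plentiful fusion does not.

The four halo positives stand as signals that Shigella recognizes. She should mark the other sixteen "pending" and complete those rows from the liquid results.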